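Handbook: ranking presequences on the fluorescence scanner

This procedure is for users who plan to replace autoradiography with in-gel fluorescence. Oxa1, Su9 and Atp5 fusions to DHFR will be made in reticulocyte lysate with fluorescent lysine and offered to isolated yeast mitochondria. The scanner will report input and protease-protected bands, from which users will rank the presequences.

1. Keep every fusion in its lysate and add it last. The familiar ammonium sulfate and urea pretreatment depresses Oxa1 and Su9 import but boosts Atp5 import, for unsettled reasons, and so conceals real differences.
2. Divide protected mature signal by input, because translation yields vary.
3. When only yield matters, compare equal treated and untreated inputs side by side, since dye-labeled precursors may respond differently. Denature only if protected mature protein increases.
4. Build the ranking entirely from untreated samples, even where a faint construct would gain from denaturation.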